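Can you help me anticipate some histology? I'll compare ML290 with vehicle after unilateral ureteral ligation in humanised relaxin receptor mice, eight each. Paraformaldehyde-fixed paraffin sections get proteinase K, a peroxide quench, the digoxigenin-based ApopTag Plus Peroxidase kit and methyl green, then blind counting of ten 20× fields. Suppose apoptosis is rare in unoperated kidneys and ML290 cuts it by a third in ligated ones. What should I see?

Let's ask what could turn brown besides apoptotic nuclei, since a shared false count would shrink our percentage reduction instead of cancelling. Kidney is rich in biotin, but digoxigenin detection bypasses that, and the quench handles endogenous peroxidase. The conjugate could stick to casts or damaged tubules, but to shrink a third to a sixth, false nuclei would have to equal the true vehicle count. Diffuse background won't do that if we score distinct nuclei, and a ligated section without TdT will check it.

What else differs? Ligation dilates tubules and brings in inflammatory cells, so fields contain different numbers of nuclei. That matters much less between two ligated groups, and counting methyl green nuclei lets us check. Necrotic cells can also label, but apoptosis is prominent in obstruction, and we can exclude frankly necrotic patches.

We should therefore see mostly green nuclei with only occasional brown ones in unoperated kidneys, and clearly more brown tubular and interstitial nuclei after ligation with vehicle. Ligated ML290 kidneys should give roughly two-thirds of the vehicle count, still well above baseline. Individual mice will probably overlap, so the difference will be clearer in the counts than by eye.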